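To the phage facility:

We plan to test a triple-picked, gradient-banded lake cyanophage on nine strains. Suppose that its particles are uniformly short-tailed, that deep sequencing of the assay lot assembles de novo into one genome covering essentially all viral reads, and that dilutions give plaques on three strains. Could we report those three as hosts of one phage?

Reply:

Toxic carryover can mimic infection, but it wouldn't give discrete plaques on dilution.

Your claim resembles those that infer one entity from one band, where anything with matching properties stays hidden. A circular plasmid, once opened, can hide that way beneath a linear one on a gel. Similarly, two phages that look alike can share plaques after three pickings and banding, leaving it unclear whose hosts are whose.

For that to mislead you, the evidence must be blind to their differences. Yours would include the sequence of the very lot assayed, in which a second phage should leave another assembly or unexplained viral reads.

So yes, treat it as one phage within the detection limit. Genome-specific PCR on plaques is for stocks yielding several genomes, and you can skip it. Report the three hosts, with your sequencing depth.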